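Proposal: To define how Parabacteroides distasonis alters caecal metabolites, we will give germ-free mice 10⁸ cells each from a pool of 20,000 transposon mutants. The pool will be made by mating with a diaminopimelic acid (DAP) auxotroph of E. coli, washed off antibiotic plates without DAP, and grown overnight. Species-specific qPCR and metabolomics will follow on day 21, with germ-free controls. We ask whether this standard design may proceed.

Review: An undersized dose is no concern, since each mouse receives about 5,000 cells per mutant on average. My reservation is that what look like two safeguards against an unwanted organism probably amount to one. A cell that delivers a resistance gene is often protected by it, and whatever escapes the remaining safeguard can thrive in a host with no residents.

In this design, DAP starvation may be all that separates E. coli from the mice. Donor carryover does occur, although its frequency and route are not established. Changes in ethanolamine, ethanol or succinate might then be ascribed to P. distasonis when they belong to the donor or to the pair.

The plan needs donor testing before approval, because the proposed qPCR is blind to E. coli. Plate the overnight culture aerobically with and without DAP. No colonies from 10⁸ library cells would put the culturable donor fraction below about 3 × 10⁻⁸, with 95% confidence. That still allows a few cells per dose, so also run shotgun profiling or E. coli qPCR on the animals, with blanks and a donor-spiked control, before attributing any metabolite.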